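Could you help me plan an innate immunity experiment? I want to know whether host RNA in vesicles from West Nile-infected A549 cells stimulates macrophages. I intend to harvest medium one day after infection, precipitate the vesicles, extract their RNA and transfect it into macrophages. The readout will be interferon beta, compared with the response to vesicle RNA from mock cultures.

Viral RNA in your pellet could itself induce interferon, and heat inactivation alone leaves some behind. Before precipitation, supplement both clarified media with RNase A at 1 U/mL and heat them for 30 minutes at 56°C. This makes viral RNA undetectable by endpoint RT-PCR in A549 preparations, though the evidence may not extend to your strain. Host RNA remains, but an unknown amount is lost, so a weak response cannot exonerate the original cargo. Confirm inactivation by plaque assay before leaving containment, test every extract for viral RNA, and transfect only the negative ones.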